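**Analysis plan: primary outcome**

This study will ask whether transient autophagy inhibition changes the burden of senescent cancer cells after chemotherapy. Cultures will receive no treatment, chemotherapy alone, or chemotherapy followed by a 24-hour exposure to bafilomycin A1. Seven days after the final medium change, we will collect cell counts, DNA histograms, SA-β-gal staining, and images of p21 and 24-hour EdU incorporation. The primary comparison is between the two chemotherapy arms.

SA-β-gal signal arises from lysosomal enzyme activity, and bafilomycin can nearly eliminate it for a week after washout while other senescence features remain. Requiring it could falsely indicate clearance, so no outcome definition will include it.

We will score EdU-negative cells exceeding the untreated 95th percentiles for size and p21. We will also report intact singlets above 4C, as a fraction and per dish. Because the evidence comes mainly from one cell line, we will check our score against SA-β-gal under chemotherapy alone. An isolated staining loss after bafilomycin will be flagged as suspected interference.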